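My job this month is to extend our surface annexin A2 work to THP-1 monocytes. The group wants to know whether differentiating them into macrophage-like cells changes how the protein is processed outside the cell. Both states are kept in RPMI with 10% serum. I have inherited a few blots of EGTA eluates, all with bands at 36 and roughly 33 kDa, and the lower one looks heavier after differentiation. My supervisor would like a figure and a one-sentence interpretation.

A quick caption saying that differentiation increases plasmin cleavage could name the wrong enzyme. In endothelial cultures, a chymotrypsin-like activity that probably comes with the serum can produce most of the 33 kDa material, and plasmin's fragment runs almost on top of it. Plasmin may well dominate in monocytes, but band size cannot tell me. Nor can one inhibitor settle it, since the other enzyme could go on clipping.

So for each cell state I need four conditions: nothing added, 30 µM chymostatin, 0.66 µM α2-antiplasmin, and both. The combination is the crucial one, because it shows whether blocking these two activities is enough to preserve the protein.

First I will strip half the cultures with 10 mM EGTA in Hank's without calcium or magnesium, for 20 minutes at 4°C. I will analyze the unstripped half separately, as plasmin tends to stand out more after stripping. The inhibitors go in with the medium at the start of a 24-hour incubation, with chymostatin added fresh since it fades in water. I should check that these cells stay viable.

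Then I will elute with EGTA, run the gel far enough to spread 30–36 kDa, and probe for the C-terminus. Lysate from stripped cells will be my full-length marker.

If antiplasmin alone leaves almost pure 36 kDa protein, plasmin is the likely cause. If single inhibitors only shift or sharpen the fragment, and the pair nearly erases it, both activities contribute.

Two side checks remain. I will try the serum and any supplement on a chromogenic chymotrypsin substrate, where even weak activity may count. I will also spin the medium at 2,000×g for 5 minutes, then 17,000×g for 30 minutes, and blot the final pellet, because plasmin blockade can boost release of membrane-bound annexin A2.

The two-protease picture rests on qualitative blots of one endothelial line, so my caption must wait for my own controls.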